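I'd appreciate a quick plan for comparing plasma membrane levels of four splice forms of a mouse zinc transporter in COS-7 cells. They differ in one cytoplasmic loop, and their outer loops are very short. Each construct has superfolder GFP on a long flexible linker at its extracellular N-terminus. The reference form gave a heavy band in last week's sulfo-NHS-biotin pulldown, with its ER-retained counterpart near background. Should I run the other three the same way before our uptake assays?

Yes, use the same pulldown. Short outer loops cause trouble when they leave the reagent no accessible lysines, making a delivered protein look absent. Each of your constructs displays the same GFP outside the cell, supplying many exposed lysines clear of the membrane. Your reference confirms that labeling works, and the splice differences leave those sites alone.

Label all four forms and the retained control side by side, using fresh reagent at 0.5 mg/mL in cold PBS for 30 minutes. Quench with 100 mM glycine, wash and lyse. Reserve an input sample, then capture equal amounts of lysate on excess streptavidin beads. Blot inputs and eluates for GFP at unsaturated exposures, checking a cytosolic protein for leakage and Na/K-ATPase for consistent recovery.

Compare eluate signals normalized to Na/K-ATPase for surface abundance, and eluate-to-input ratios for the relative share at the surface. Average independent transfections and regard differences within their scatter as ties. Use these same tagged constructs for uptake, so that the surface measurements apply to the proteins you assay.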